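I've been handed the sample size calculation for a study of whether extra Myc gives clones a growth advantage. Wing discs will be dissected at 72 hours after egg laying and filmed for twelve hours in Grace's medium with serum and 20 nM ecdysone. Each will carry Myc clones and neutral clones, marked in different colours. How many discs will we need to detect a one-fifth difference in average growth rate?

Most people would worry about larvae differing slightly in age, but each disc contains both kinds of clone, so those comparisons are matched.

What the calculation takes on trust is that the baseline growth rate survives half a day outside the body. An explant has lost the organs that dispose of its inhibitors, and may gradually slow. Internal controls can't restore a difference in growth once neither group is growing.

That is a real possibility for discs this young, in a recipe worked out mainly on older ones. The probable culprit is adenosine, which hinders fly cell proliferation and is enzymatically removed in the larva. If both kinds of clone level off, the gap between their average rates will narrow. A sample size based on normal growth would be too small, and we might report that Myc does little at this stage.

I won't give a number until we have piloted adenosine deaminase at about 8.3 ng/ml, added at dissection, against siblings given vehicle. Its reported benefit has no established size, so I can't simply adjust for it on paper. I'll calculate ln(V₂/V₁) over each hour, and check that neutral clones are still growing near the end. If they are with the enzyme, I'll use that medium for the study, and take my variance from the paired differences in those discs. We needn't spend discs on methoprene, which reportedly doesn't help, and insulin can wait until the enzyme has been tested.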